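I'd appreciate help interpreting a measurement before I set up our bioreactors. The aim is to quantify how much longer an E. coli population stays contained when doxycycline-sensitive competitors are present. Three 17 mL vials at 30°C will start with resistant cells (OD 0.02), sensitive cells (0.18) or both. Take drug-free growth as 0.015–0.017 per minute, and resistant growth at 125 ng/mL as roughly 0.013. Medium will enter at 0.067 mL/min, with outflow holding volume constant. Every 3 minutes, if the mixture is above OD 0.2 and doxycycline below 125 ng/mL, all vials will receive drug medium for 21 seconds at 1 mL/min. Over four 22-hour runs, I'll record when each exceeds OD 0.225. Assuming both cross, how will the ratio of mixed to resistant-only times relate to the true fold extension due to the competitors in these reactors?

Density in these vials changes at the growth rate minus the dilution rate. Background flow removes 0.067/17, or about 0.004 per minute. Each dose adds 0.35 mL, about 2% of the volume, so it is worth checking whether pumping alone could contain the cells. Even if the pump fired every cycle, it would add only about 0.007 per minute, for a total of 0.011. That is still below resistant growth of 0.013 at full drug, and dosing pauses whenever doxycycline reaches its cap or the mixture falls to OD 0.2. Flow alone therefore cannot hold the resistant population down.

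The resistant-only vial also starts with the same number of resistant cells and receives every pulse the mixture does. Drug exposure and washout are matched, leaving the sensitive cells as the cause of any extra delay.

Your ratio should therefore approximate the true fold extension due to competitors under these reactor conditions. Calculate it within each run, then summarise the four ratios with their spread.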